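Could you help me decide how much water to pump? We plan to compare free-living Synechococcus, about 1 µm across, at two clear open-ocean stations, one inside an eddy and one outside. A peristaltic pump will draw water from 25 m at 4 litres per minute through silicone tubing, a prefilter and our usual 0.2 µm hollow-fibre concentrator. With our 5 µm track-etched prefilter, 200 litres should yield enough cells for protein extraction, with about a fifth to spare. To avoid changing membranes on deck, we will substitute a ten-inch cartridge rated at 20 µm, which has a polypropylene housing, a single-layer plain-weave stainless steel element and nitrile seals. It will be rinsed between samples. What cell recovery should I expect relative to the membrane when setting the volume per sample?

Could the cartridge hold back cells that the membrane passes? Its nominal openings are twenty times the width of a 1 µm cell, so direct sieving should be negligible. A wound or pleated fibre cartridge might trap small cells within its depth, but a single woven steel layer offers very little surface for that.

Could the mesh clog and become a finer filter? Pumping 200 litres at 4 litres per minute takes 50 minutes. That is a modest load of clear ocean water for a ten-inch element, which is rinsed between samples and should clog less readily than the 5 µm membrane. Even a somewhat richer eddy is unlikely to change that.

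Might the materials damage cells or make them stick? Steel and nitrile can matter in trace-metal work or live incubations, but contact here is brief and the cells are being harvested. I see little reason to expect appreciable loss on them or the polypropylene. The pump and concentrator are unchanged, so their losses should carry over too.

Could an apparently good yield mislead me? The mesh will admit some organisms and aggregates between 5 and 20 µm, so extra total protein would not necessarily mean extra free-living Synechococcus. That contribution could also differ between stations. However, even the 5 µm filtrate is a mixed community, and admitting more material does not remove the cells you want. It is a reason against pumping less on the strength of a larger pellet.

Is the margin sufficient, then? With a fifth to spare, relative recovery could fall to 1/1.2, or about 83%, before you ran short. Nothing about this cartridge suggests a loss that large.

I would plan on essentially the same cell recovery as with the membrane and keep 200 litres per sample. I am confident about the relative recovery, while the absolute yield still depends on your abundance estimate holding at both stations.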